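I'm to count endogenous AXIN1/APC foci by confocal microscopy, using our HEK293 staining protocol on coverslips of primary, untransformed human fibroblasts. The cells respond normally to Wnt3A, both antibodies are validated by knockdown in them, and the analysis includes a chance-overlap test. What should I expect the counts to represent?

Nonspecific staining is covered by the validation in these very cells. The protocol's origin gives me pause, because proteins introduced to establish a line can create clusters of their own. In HEK293, adenoviral E1B-55k can lump AXIN1, APC, DVL2 and tankyrase together, suggesting one giant complex per cell. Experience varies between labs, so there I would check by co-staining and knockdown.

But only the protocol is being borrowed. These fibroblasts have intact WNT signaling and no adenoviral genes, which makes them suitable for ordinary colocalization. Even a perinuclear focus couldn't be blamed on E1B-55k.

I'll count as usual, across at least 100 cells. I expect the counts to represent candidate complexes bright enough to detect, with smaller ones possibly contributing diffuse signal.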